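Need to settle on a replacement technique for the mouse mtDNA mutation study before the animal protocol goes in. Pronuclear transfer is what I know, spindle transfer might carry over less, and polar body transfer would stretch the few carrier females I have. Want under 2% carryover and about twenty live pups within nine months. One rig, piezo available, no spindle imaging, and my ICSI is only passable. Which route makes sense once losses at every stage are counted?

I'd use second polar body transfer. It builds on your zygote skills and needs neither ICSI nor spindle imaging. Pronuclear transfer would deliver pups most easily, but commonly exceeds 2% carryover in mice. Spindle transfer can get lower, but adds ICSI losses without guaranteeing your threshold.

Collect early zygotes, remove the recipient's maternal pronucleus and second polar body, and fuse in the carrier's second polar body with HVJ-E. Match stages closely, ideally by timed IVF. The maternal pronucleus is usually smaller and nearer the polar body, but use strain markers to confirm you're removing the right one.

For planning, assume 70% of attempts give transferable embryos and 20% of those give pups. That means about 150 attempts for twenty pups, or 200 allowing for some exceeding 2%. At fifteen usable zygotes per female, you'd need around fourteen carriers.

Spend two months piloting on wild-type strains with distinguishable mtDNA, four on production, and keep three for births and repeats. Measure carryover by droplet digital PCR in pilot blastocysts, then in several pup tissues, since levels drift.

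Put the alternatives in the protocol now. If carriers run short, the same zygotes can also donate pronuclei, at higher carryover. If carryover is too high, first polar body transfer generally gives the least, though you'd want help with the ICSI.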